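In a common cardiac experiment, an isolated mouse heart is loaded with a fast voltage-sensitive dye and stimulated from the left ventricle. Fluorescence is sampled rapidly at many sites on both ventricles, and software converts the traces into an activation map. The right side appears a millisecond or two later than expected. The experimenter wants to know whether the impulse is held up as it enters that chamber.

**1. What would most people try first, and why does it fall short?**

Most would compare half-amplitude times and check that the lag repeats. However, right ventricular upstrokes often have a slow second phase, probably from septum seen through the thin wall. This raises the peak and delays the halfway crossing by roughly 2 ms, so a reproducible lag can be entirely artifact.

**2. What should be done instead?**

Inspect minimally filtered traces and mark where a fast rise gives way to a slow climb. Suspect artifact if those sites are the late ones. Retime all sites by their Savitzky–Golay derivative peak, choosing the shortest stable window and confirming that the peak belongs to the first fast phase. Map the difference between the timings and recompute the lag.

**3. Is a remaining lag of 1 ms real?**

It may not be, because retiming only roughly halves the error. These sizes are thinly supported, so check against the steepest downstroke of local unipolar electrograms. Without electrodes, give both timings and avoid calling a small lag at two-phase sites a conduction delay.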